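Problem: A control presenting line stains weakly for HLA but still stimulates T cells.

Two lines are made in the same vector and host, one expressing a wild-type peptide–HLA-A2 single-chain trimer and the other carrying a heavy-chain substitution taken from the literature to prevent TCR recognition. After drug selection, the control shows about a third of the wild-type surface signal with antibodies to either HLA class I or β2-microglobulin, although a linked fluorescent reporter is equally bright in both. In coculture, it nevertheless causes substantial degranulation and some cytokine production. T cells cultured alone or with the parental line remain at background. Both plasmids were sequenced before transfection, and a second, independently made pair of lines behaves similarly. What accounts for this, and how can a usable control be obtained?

The substitution most likely has two effects: it impairs folding or stability of the trimer, and it fails to abolish recognition by this TCR. Check whether it is K66A, a common choice that can leave recognition and can lower expression even with the peptide tethered. Equal reporter brightness argues for comparable transgene expression, while reduced staining with both antibodies points to fewer surface molecules rather than a lost epitope. Sequencing and the independent repeat make a construct error or mix-up unlikely.

A mutation that silences one TCR may only weaken binding by another. T cells need very few ligands, so a third of an overexpressed trimer is still plenty. Degranulation also has a lower threshold than cytokine production, which fits a weakened stimulus. If the T cells are polyclonal, a subset may tolerate the substitution entirely.

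To separate lower display from weaker recognition, sort or titrate wild-type cells to the mutant's surface level and compare responses. Equal responses mean the mutation has done little beyond lowering expression, while a smaller mutant response means it partly disrupts recognition. Include an irrelevant-peptide trimer, because the parental line may not control for reactivity to A2 or the trimer format. If that also stimulates, use a more specific T cell population or clone.

The quickest usable control is that irrelevant-peptide trimer, with a wild-type heavy chain and a strongly binding peptide, sorted for matched surface expression. For a closer match, substitute one or two central, TCR-facing residues of the cognate peptide while preserving its anchors.

If the experiment requires a heavy-chain mutant, the first candidate is V152E (mature-chain numbering), which can abolish recognition while preserving surface expression and CD8 binding. It may not silence every TCR, and it borders the groove, so it could alter the peptide's conformation. Transiently screen it alongside several exposed helix substitutions, such as R65A, Q72A and Q155A, singly and in pairs, in an A2-negative host. Avoid residues that anchor the peptide, and do not rely on CD8-binding mutations alone, since high-affinity TCRs can tolerate them. Make stable lines only from candidates that stain like wild type and leave both CD107a and cytokines at background at the highest target dose planned.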